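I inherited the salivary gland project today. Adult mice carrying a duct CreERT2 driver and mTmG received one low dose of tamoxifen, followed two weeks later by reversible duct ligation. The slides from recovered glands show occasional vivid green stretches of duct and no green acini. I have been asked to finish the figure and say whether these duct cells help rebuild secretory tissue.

What bothers me is how few ducts are green. If most targeted cells never recombined, their acinar descendants would stay red, however vivid the occasional labeled duct looks. Cutting more slides won't fix that.

My priority is therefore a second reporter. With little Cre activity, two Rosa26 alleles can differ by an order of magnitude or more, and the fainter one may win. R26R-EYFP is my candidate, though I can't assume it wins with this driver.

I'll mate driver heterozygotes with EYFP/mTmG animals, then dose and injure the siblings identically. Injured animals without tamoxifen will show any leak. For each of several litters, I'll measure the percentage of live cells labeled by flow and divide the EYFP value by the mTmG value.

Next I'll stain thick sections for GFP and AQP5 and calculate the acinar share of all labeled cells. Any hits will need MIST1 confirmation, plus evidence that acini weren't expressing the driver at dosing.

For now, my legend will read: "No acinar labeling was seen, although sparse recombination could conceal a contribution."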